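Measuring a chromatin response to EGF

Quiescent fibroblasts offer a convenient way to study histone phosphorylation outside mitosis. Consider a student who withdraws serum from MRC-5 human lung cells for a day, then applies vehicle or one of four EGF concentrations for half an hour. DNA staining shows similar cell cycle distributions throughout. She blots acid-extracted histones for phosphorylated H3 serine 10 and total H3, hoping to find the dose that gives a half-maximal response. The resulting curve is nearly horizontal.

An antibody recognizes a modified residue together with its surroundings. Many raised against H3S10ph lose their grip when the adjacent lysine 9 is dimethylated. Because EGF's detectable effect in starved human fibroblasts falls on precisely these tails, responsive cells can yield a horizontal curve.

The student should therefore measure the combined epitope, H3K9me2S10ph, with an antibody made for it. She establishes specificity using 0.5 and 1 µg spots of four H3 peptides: unmodified, K9me2, S10ph and K9me2S10ph. Only the fourth should react. The same panel shows whether her original antibody tolerates the methyl groups.

She next blots every extract for the combined mark, conventional H3S10ph and total H3, blocking in BSA and establishing a linear range for each. Each mark gets its own curve:

Fold change = (mark / total H3) / mean vehicle (mark / total H3).

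The evidence that only the dimethylated form responds is narrow, and laboratories do not all agree. Comparing the two curves lets her check whether it is true of her cultures.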